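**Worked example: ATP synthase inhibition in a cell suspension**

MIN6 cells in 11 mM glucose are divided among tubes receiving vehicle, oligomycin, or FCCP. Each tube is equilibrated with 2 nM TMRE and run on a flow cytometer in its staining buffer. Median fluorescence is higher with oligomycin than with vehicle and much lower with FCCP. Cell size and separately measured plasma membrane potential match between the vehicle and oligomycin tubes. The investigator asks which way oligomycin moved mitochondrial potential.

Interpretation depends on dye loading. At quenching concentrations of rhodamine 123, mitochondrial emission is presumed fixed, and oligomycin can violate that presumption by dimming the organelles. Such experiments require images from which nuclear fluorescence can be read.

At 2 nM, however, TMRE is nonquenching, and total fluorescence properly reflects uptake. The conventional analysis therefore applies. Gate live single cells, subtract the unstained median, and divide the oligomycin value by the vehicle value. With size and plasma membrane potential matched, and FCCP confirming potential-dependent staining, a ratio above one indicates mitochondrial hyperpolarization.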